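What else goes when we remove everything bearing a marker? In mice, destroying microglia through CX3CR1 also destroys macrophages in sensory ganglia. Both promote pain, so relief may be credited to the wrong cells. Selection follows the marker, whichever populations happen to carry it.

**Worked case**

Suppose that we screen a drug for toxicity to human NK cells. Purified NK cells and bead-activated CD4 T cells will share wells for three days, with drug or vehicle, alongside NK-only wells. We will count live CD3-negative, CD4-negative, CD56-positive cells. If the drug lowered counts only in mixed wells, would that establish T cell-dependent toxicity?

This gate also removes cells by marker, and so will take any unintended carriers. CD3 and CD4 stand where CX3CR1 stood, with NK cells as the bystanders. A drug that merely increased their staining would appear to kill them, so toxicity would remain unproven.

Such staining is real. Among NK cells cultured with activated T cells, about 6–40% can acquire CD3, and many become CD4-dim. Repeat the assay with purity-checked NK cells, labelled before mixing with 5 µM CFSE for 10–15 minutes at room temperature, then quenched and washed. Confirm that the dye remains distinguishable at harvest, and judge toxicity from all live, dye-positive singlets, including those displaying T cell markers.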